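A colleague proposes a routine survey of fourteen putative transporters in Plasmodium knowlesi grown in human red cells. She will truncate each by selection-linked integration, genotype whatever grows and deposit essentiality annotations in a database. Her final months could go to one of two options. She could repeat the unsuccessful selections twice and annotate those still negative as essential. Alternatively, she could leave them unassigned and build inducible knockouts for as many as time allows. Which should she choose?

A negative in this survey arises whenever no integrant grows to detectable numbers, whether integration never occurred or the resulting parasites died or grew too poorly. The flask looks the same in each case.

In P. falciparum blood stages, dispensable genes are known to fail such selections repeatedly, and they can dominate the failures when essential genes are scarce. For P. knowlesi transporters this is a risk to check, so she should include several known dispensable targets and estimate her own failure rate.

The first option would leave any recurring failure just as ambiguous, while placing it in a database as fact. The second lets her watch what happens when established parasites lose the gene.

After searching for existing verified knockouts, she should flank each remaining functional region with loxP sites in a DiCre background and induce under conditions validated for that line. She should confirm excision, check protein loss where possible, and compare several cycles of growth with mock-treated cultures.

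I recommend the second option, depositing "essential" only where verified loss stops proliferation and "undetermined" for every unresolved target.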